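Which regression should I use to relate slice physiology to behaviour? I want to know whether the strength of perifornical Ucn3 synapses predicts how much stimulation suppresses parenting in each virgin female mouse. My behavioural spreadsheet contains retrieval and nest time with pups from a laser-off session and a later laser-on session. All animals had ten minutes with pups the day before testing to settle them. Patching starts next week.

Those ten minutes with pups matter more than the regression. That exposure, like your opening laser-off session, can establish parenting that stimulation no longer overrides, flattening the differences you hope to predict. Start again with pup-naive females, running ON, OFF, ON in both opsin and fluorophore groups. The deficit should emerge mainly in session three. For each measure, take OFF minus second ON, subtract the controls' mean difference, and divide by the pooled within-group SD of those differences. Average the two scores. This index is unvalidated, so check agreement with latency changes before regressing.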